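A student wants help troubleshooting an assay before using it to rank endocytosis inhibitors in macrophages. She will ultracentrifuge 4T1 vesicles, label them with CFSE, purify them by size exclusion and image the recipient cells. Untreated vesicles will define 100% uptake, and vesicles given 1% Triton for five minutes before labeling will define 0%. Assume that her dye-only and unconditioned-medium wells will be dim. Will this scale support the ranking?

What could collapse her scale?

Identically treated 231-Br vesicles still give puncta, with no clear fluorescence loss despite dim controls; 4T1 possibly will too. Surviving vesicles or labeled protein aggregates could be responsible.

What should she check?

She should confirm that labeled particles disappear, comparing matched mock and Triton eluates by counting, fluorescence and electron microscopy, then imaging equal volumes beside dye-only wells.

What if signal stays?

Longer lysis with more detergent is worth trying, though only rechecking will show whether it helps. Until Triton matches dye-only, she should abandon that zero and report inhibitor effects on cell-associated CFSE-labeled material.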